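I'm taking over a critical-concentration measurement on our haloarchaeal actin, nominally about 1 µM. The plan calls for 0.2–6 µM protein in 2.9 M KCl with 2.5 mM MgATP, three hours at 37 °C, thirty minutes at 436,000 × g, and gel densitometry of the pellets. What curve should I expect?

Could my product be present but in a form the assay overlooks? That happens with the copper pump ATP7A, which antibody staining misses when it spreads beyond the Golgi. It also happens with this actin in light scattering, where polymer goes unseen without a crowder, probably because the filaments are too small until bundled.

That failure needs a readout that depends on optical brightness, however. Mine measures sedimented protein, and this spin brings down this actin's polymer unaided.

I'll run the plan as written. I expect little in the pellets below about 1 µM and a linear rise above it, and I'll report the x-intercept of pelleted against total protein as the apparent critical concentration.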